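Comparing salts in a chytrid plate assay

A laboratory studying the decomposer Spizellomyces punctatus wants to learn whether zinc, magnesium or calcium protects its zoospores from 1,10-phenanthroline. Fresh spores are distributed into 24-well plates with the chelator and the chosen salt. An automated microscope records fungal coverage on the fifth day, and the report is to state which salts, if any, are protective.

The decisive step is to continue the assay after removing the chelator. Spores that a salt has saved may remain arrested, covering no more plastic than killed spores.

1. Prepare duplicate solvent, salt, chelator and combination wells from at least three independent harvests. Try 4, 20 and 100 µM phenanthroline, adding 100 µM ZnCl₂, 20 mM MgCl₂ or 20 mM CaCl₂ at the outset. Reduce any salt that is harmful alone.
2. Record coverage on day 5. Even where nothing has grown, replace the liquid with 1 mL of plain medium, and verify that spores remain.
3. Record it again on day 9, confirming that new coverage consists of sporangia rather than precipitate.
4. For both dates, subtract the identically handled chelator-only value from each combination value.

A benefit seen only on day 9 means that the salt kept spores capable of recovery. If both groups regrow equally, raise the chelator dose. If neither does, lower it or shorten exposure.

These settings rest on narrow evidence, and protection may be partial or absent in your species. Rescue does not identify the chelator's target, since a metal may simply bind the compound.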